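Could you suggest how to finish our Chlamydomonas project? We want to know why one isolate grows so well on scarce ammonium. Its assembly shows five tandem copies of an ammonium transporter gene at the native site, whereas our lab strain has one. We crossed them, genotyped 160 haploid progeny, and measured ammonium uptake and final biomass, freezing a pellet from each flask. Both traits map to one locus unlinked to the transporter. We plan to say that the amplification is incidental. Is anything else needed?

Your data so far show only that no haplotype effect was detected. Progeny can inherit the isolate's flanking markers without keeping its five copies, because tandem arrays can contract or expand. Neither a good assembly nor more markers would reveal that. How often it happens is poorly known, so check in your own material. Steps 1 and 4 matter most.

1. Count transporter copies in all 160 frozen pellets by quantitative PCR against a single-copy reference, calibrating to the lab strain.

2. Graph the counts for each flanking haplotype. Divide the gap between their means by four, the parental gap, to get the retained fraction f. If dosage acts linearly, a scan needs about 1/f² times as many progeny, or ninefold when a third is retained. Since pellets give averages, also compare sister subclones and any parental long reads crossing the entire array. If all progeny match their parental counts, your scan was adequate for the average effect.

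3. Cross-tabulate counts with the major-locus allele and assay every combination you have. Nearly empty cells will limit your claims.

4. Fit trait = a + b × copies + c × genotype + d × copies × genotype, coding that allele as 0 or 1. Give confidence intervals for the slope in each background, namely b and b + d. Model uptake and biomass separately, as the responsive background may differ. Refit with copies as a factor to look for a plateau.

5. Run the model again using only progeny with the isolate's flanks. A slope that persists points to dosage over neighboring variants.

6. Compare otherwise identical clones with different counts, verifying those counts as they grow. Use the responsive background and include a one-copy clone, since three and five copies might perform alike.

Call the amplification incidental only if the results rule out an effect large enough to matter.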